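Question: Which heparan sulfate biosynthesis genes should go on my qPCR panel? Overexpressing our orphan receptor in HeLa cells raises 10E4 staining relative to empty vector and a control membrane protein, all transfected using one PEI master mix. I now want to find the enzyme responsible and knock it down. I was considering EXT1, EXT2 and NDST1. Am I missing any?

Best answer: Before ordering primers, establish that there is extra heparan sulfate to explain. PEI pulls proteoglycans off the surface by promoting their internalization. Your receptor could be limiting that loss while both controls suffer it in full, master mix or not. You would then be hunting for an enzyme behind an increase that never happened.

Run your three constructs with Lipofectamine alongside PEI, include untreated cells, and harvest at one time without trypsin. The lipid arm is only informative if its empty vector stains like untreated cells and its surface receptor level resembles that in the PEI arm. If the lipid alters staining, electroporate instead. Subtract background and compare the receptor-to-vector ratio of median fluorescence between reagents.

If both ratios exceed one and the receptor samples also exceed untreated cells, your panel is a reasonable next step. If the receptor only brings PEI-treated cells closer to normal, measure internalization directly, remembering that shedding or epitope masking can also reduce staining. This kind of protection is not widely documented, but checking costs less than a knockdown campaign.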